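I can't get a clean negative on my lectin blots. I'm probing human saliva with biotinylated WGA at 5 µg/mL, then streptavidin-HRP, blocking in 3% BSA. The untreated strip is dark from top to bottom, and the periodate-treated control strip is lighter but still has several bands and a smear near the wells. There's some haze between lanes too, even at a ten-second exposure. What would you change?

I'd first cut the WGA to about 0.5 µg/mL and dilute the streptavidin-HRP further. Haze at ten seconds suggests excess reagent, which also makes weak residual binding look strong. These are the likely causes, in order:

- The blot is overloaded with probe and sample. Try WGA at 0.1, 0.3 and 1 µg/mL, streptavidin-HRP at 1:20,000 to 1:50,000 from a 1 mg/mL stock, and 1 to 2 µg of protein per lane. Wash five times for five minutes in TBS with 0.1% Tween after each reagent.
- Periodate is leaving some ligands. Internal GlcNAc residues can resist oxidation, and mildly oxidized sialic acid can still bind WGA. The smear near the wells is probably mucin, which is especially hard to silence. Use fresh 20 mM periodate in 50 mM acetate, pH 4.5, for an hour in the dark, then rinse and reduce with fresh 50 mM borohydride in PBS for 30 minutes before blocking. Reduction stops aldehydes from trapping your probes.
- Glycoproteins in the BSA are binding WGA and adding haze. Switch to a carbohydrate-free blocker, and avoid milk.
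- Streptavidin is binding directly, for example to biotinylated proteins from oral bacteria. Spin the saliva at 10,000 g for ten minutes, and use a streptavidin/biotin block if bands remain. Avoid egg avidin, whose glycans can bind WGA.

One set of strips will separate these. Alongside the titration, run a periodate strip, a strip without WGA, and blank membrane with each blocker. Bands without WGA implicate streptavidin, while haze only on the BSA blank implicates the blocker. Image everything together without saturation.

Also include a strip probed with WGA preincubated for 30 minutes with 0.5 M GlcNAc or chitin hydrolysate, keeping the sugar present during probing. If that removes the bands that survive periodate, they reflect real carbohydrate binding. I'd then use competition as your routine negative, because periodate may never give a completely blank strip with saliva.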